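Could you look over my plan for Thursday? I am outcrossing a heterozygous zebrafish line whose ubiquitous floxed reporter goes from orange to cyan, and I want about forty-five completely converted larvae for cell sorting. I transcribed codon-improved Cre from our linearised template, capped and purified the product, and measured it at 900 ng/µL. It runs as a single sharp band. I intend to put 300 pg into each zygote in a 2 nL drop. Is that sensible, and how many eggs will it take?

An embryo makes many Cre molecules from each transcript it receives, whereas enzyme injected ready-made is never replaced. That is the likely reason why people using TAT-Cre protein need about 1 ng and see nothing at 100 pg. You are injecting a capped transcript, so their problem does not apply, and your 300 pg is an appropriate dose.

Go ahead with your plan. Dividing 300 pg by 2 nL gives 150 ng/µL, so add one volume of stock to five volumes of RNase-free water. Hold it on ice and inject at the one-cell stage, reserving some siblings for mock injection and leaving others untouched.

Allow for roughly half of the injected carriers being both healthy and completely converted. You therefore need about ninety carriers, or 180 eggs from this outcross, and 220 would give you some room. Preparations vary, so treat your first clutch as a check on that yield. At four days, discard the nonfluorescent fish and any with orange patches, and take the healthy, evenly cyan ones to the sorter.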